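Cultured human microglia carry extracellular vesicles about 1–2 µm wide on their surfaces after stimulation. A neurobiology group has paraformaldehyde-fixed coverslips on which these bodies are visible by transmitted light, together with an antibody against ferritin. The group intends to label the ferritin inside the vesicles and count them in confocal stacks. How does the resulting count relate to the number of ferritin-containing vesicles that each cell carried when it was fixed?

Permeabilize with 0.0015% SDS and 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, rinse gently once, omit detergent thereafter, and read the count as a lower bound.

To see why, let N be the original number of ferritin-containing vesicles per cell. A fraction r stays attached, and antibody reveals a fraction a of those. The expected count is:

C = N × r × a.

Detergent raises a by opening membranes but lowers r, since fixation leaves vesicles delicate. Routine 0.1% Triton sacrifices retention for access. On macrophages, as little as 0.01% SDS with 0.004% Triton can dislodge vesicles. It follows that you want the weakest mixture giving internal signal above isotype and no-detergent controls.

Estimate r independently of fluorescence, using transmitted light:

r = vesicles per cell after staining ÷ vesicles per cell just after fixation.

Even mild treatment can leave r near one half, making N about twice C, or more if antibody access is incomplete. These conditions come from a single mouse macrophage line, so verify both retention and labeling in microglia.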